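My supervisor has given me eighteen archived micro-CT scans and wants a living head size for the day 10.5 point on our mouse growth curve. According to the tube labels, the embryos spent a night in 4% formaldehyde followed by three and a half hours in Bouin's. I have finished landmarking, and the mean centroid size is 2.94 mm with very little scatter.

Low scatter cannot tell me whether every head shrank. After Bouin's, I should expect about a quarter of linear size to be gone, so my habitual 10–20% allowance would leave them too small. I need measured size divided by the fraction retained: 2.94 / 0.735 gives roughly 4.0 mm. Centroid size is a length, so I take no cube root. I will record all three numbers. Because the evidence is thin and varies among labs, I will test the factor by measuring our next litter before and after identical processing.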